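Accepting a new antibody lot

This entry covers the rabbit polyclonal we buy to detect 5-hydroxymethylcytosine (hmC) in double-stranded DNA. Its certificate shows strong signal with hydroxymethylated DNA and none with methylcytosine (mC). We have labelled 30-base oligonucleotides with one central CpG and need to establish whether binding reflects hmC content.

1. Anneal matched hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C duplexes, because the opposite cytosine can govern recognition. Use excess unlabelled strand so that labelled single strands cannot mimic binding.
2. Incubate 0.75 nM probe with titrated antibody and a few micromolar competitor duplex overnight at 4°C, then run a cold native gel.
3. Compare shifted/(shifted + free) between hmC/mC and hmC/C. Despite equal hmC content, hmC/C may barely shift, even with abundant antibody. Negative mC/mC results cannot exclude this.
4. Repeat for each lot, since the evidence covers only one polyclonal.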